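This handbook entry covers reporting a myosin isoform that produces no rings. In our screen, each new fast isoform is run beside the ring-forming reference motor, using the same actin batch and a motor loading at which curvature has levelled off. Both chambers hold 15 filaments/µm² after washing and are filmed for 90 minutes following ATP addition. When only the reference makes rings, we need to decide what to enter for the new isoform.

Overloaded surfaces can hide ring formation, apparently by locking actin into perfusion-aligned streams. These chambers are already at a moderate density, so accept the negative result.

1. Record "no rings under these conditions", because the reference shows that the reagents work.
2. Attach the single-filament curvature, because even close relatives can turn too weakly to make rings.
3. State the density and observation time, because these settings are based chiefly on one motor and a broader claim would need other loadings.
4. Continue to the next isoform, because nothing here suggests overloading.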